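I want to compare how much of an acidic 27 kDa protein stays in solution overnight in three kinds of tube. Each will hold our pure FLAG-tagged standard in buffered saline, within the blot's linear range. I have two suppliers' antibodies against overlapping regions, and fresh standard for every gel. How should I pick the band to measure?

Saturation might ordinarily hide losses, but your amounts are in the linear range.

Two antibodies recognising the same region do invite a subtler concern, since one fault can mislead both. In lysates, they may share a strong off-target that aligns with a tag-slowed standard, diverting attention from a fainter, lower endogenous band.

That requires other proteins to bind and an untagged target to overlook. Your tubes contain neither. Sample and standard are the same molecule, so any slowing by FLAG affects them equally.

Choose the main band level with the fresh standard, using either antibody. Load equal volumes from replicate tubes, and divide each signal by that of fresh standard at the starting concentration to obtain the fraction remaining.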